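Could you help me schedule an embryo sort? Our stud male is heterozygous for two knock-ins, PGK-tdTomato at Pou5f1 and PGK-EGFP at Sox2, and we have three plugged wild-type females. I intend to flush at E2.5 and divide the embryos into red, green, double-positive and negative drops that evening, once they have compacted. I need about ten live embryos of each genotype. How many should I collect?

Collect about sixty for a margin, but move the final sort to about E4.5. Although both cassettes use PGK, each can become visible when its host gene turns on strongly: around the 8-cell stage for Pou5f1, but only in blastocysts for Sox2. Among morulae, expect half red and half dark, with Sox2 carriers hidden in both drops.

Separate morulae by red, keep culturing, then split each group by green as late blastocysts, expecting a quarter per class. These timings rest on qualitative evidence, so genotype some embryos from each drop, especially the dark one.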